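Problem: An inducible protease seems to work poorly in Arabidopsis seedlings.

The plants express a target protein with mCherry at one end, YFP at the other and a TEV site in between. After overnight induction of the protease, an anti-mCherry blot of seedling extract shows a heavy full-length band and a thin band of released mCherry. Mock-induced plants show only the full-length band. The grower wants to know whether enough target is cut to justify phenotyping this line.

Confirm cleavage from the YFP side and calibrate the blot before discarding the line. Released mCherry can give far less signal per molecule than its parent fusion. The ratio P/(P + U), where P is product signal and U is uncut signal, may then be five to nine times too low. Crisp bands and a linear exposure do not exclude this.

1. Probe the same extracts with anti-GFP, which recognizes YFP, and work out the ratio for each antibody separately. A mismatch exposes bias. A match is less reassuring if the fragments are similar in size, because both might be lost.

2. Load equal amounts of induced and mock extract, and calculate f = 1 − U(induced)/U(mock). This compares the precursor with itself. If it loses much more signal than the product gains, suspect under-detection. The estimate is noisy when little is cut, and it also counts unrelated degradation.

3. If possible, digest some mock extract to completion with purified TEV protease. Run it beside an equal undigested portion on the sample membrane. Calculate k = P(digested)/U(undigested), then f = P/(P + kU). For example, a k of 0.1 turns an apparent 15% into about 64%. If k is close to 1, keep the simple ratio.

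4. Verify the answer without a transfer. If the intact construct gives measurable FRET, scale its loss between uncut and fully cut controls. If the precursor is anchored inside a membrane compartment, measure mCherry release after permeabilization.

If only the original blot is available, report the product's share of the signal and say that cleavage may be much higher. Lines blotted alike can show broad trends, although their order may change.

The evidence for this bias is narrow, and poor transfer is only a suspected cause. Determine k with your own extracts, membrane and antibody.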